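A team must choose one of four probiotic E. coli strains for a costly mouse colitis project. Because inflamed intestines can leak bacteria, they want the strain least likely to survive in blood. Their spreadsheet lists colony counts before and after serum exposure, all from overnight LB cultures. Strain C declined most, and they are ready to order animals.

Every count comes from LB-grown cells.

**1. Why does that matter for the choice?**
A strain killed after LB growth can multiply in serum after minimal-medium growth. The shift varies by strain, so the ranking could change.

**2. How should they choose?**
They should assay all four from both LB and M9 glucose, calculate final divided by starting counts, and favor the strain whose highest ratio is lowest.

**3. What would confirm the choice?**
They should test uncultured fecal cells from singly colonized mice. These resemble minimal-medium cultures, though few strains have been checked.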